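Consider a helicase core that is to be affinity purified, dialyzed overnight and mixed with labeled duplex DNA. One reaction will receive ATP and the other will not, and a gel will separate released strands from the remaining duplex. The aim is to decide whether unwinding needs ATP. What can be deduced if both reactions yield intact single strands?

The usual reading is that unwinding is ATP-independent or due to a contaminant, but this assumes that omitting ATP leaves the reaction free of nucleotide. A reaction contains both what is pipetted in deliberately and whatever accompanies the protein. Dialysis removes free small molecules readily and bound ones more slowly.

It follows that a real property of the protein should survive more dialysis, whereas activity that relies on removable material should fade. Adding ATP then separates a requirement from simple damage. The tagged Wildcat Gp80 core does become ATP-dependent on further dialysis in vitro, probably through loss of retained nucleotide.

For another core, time in the cold must also be controlled. Redialyze half in fresh buffer and store half equally cold, taking an A260/A280 decline from about 1 toward 0.6 as a loose guide. Verify the protein by 12% SDS-PAGE and assay equal concentrations with and without 4 mM ATP. If neither half needs ATP, dialyze longer and check for nucleic acid, nucleases and passive melting. If either unwinds only with ATP, adopt it.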